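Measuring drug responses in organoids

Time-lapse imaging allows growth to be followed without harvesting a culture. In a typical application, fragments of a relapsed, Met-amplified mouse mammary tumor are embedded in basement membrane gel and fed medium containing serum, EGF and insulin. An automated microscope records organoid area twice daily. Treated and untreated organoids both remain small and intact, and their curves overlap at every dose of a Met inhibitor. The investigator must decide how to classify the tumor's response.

These curves cannot establish resistance, because the controls did not grow. Despite amplification, Met may still require hepatocyte growth factor (HGF), which stroma can supply and serum, EGF and insulin may not replace. Establish fresh organoids with HGF from embedding onward, trying 250 ng/mL, and keep some without it. Image vehicle and inhibitor wells both with and without HGF, comparing growth within each medium. Ligand-dependent organoids should expand with HGF and lose that expansion under drug. Evidence is limited and varies between laboratories, so verify the pattern in each model.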